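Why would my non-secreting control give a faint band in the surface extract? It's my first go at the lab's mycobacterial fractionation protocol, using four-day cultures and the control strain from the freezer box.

Most likely a little lysis, since four days is old if this is smegmatis. Reprobe the blot for GroEL2 or RpoB to help separate the possibilities.

1. If the marker is in the extract, suspect lysis. Repeat at an OD600 of 0.6 to 0.8, with unfrozen cells and gentle resuspension.
2. If both bands disappear after respinning and 0.2 µm filtering unboiled extract, you carried cells over. Leave more liquid above the pellet.
3. If the marker is absent, suspect lane spillover or antibody cross-reaction. Rerun with a gap between lanes and a strain lacking the target.

If it persists, streak out the control and verify it by PCR or sequencing. If it's a type VII secretion motif mutant, compare it with a secretion system mutant, since motif changes can block release yet leave protein extractable. A trace is tolerable if your secreting strain is much stronger at equal expression and loading.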